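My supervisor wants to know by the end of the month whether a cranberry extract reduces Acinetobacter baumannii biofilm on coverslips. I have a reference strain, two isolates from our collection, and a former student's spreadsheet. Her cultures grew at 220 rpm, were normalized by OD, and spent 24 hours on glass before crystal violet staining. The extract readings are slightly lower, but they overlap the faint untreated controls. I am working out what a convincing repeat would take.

With controls this faint, even real inhibition has little room to show. I could swap strains or wait another day, but the 220 rpm deserves attention first. Normalizing OD sets how much culture goes in without resetting its physiology, and this organism lays down much more biofilm when its starter has been kept still. Quorum-sensing signals accumulating in still broth may prepare cells to attach, though that explanation has not been directly tested.

Here is my schedule.

On Monday I will inoculate fresh colonies into low-salt LB (1% tryptone, 0.5% yeast extract, 0.5% NaCl). Each strain gets at least three independent starters on a stationary shelf and three on the shaker, at 37°C for about 24 hours. Tubes and fill volumes will match, and I will label the stationary rack so nobody moves it.

On Tuesday I will mix the static tubes for the first time, read every OD600 and go straight into fresh low-salt LB at 0.05, skipping any shaken outgrowth. The volume needed is 0.05 times the final volume divided by the OD. Should a tube read 0.5, I would use 1 mL plus 9 mL of broth. Each well of a 12-well plate gets 3 mL and a vertical 18 mm coverslip, followed by 24 hours at 37°C. Broth-only wells provide blanks.

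On Wednesday I will dry the glass, give it 20 minutes in 0.04% crystal violet, wash it, release the dye with 33% acetic acid and measure at 600 nm. The gain is (static − blank) / (shaken − blank).

I trust the direction of that effect more than any particular size, so each strain needs its own estimate. Neither motility nor antibiotic resistance will reliably predict yield. Once the scatter is comfortably smaller than the inhibition I want to detect, I will run extract and solvent controls from the same static starters. My report will state the starter handling and describe the outcome as stained biomass.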